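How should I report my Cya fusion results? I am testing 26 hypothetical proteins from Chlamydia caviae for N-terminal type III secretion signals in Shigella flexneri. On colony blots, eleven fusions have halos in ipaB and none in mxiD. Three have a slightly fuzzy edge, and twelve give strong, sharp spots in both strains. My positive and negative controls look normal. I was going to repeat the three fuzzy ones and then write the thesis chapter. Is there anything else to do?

You have fifteen fusions left to test, because the twelve sharp spots are just as undecided as the three fuzzy ones. A strong spot shows expression, but plenty of secreted fusions never form a halo. With a well-chosen candidate list, half or more of the apparent negatives might turn positive. Evidence for that rate is thin, so your own retest is the only reliable guide. Your eleven positives can stay.

**Move all fifteen into broth.** Grow the ipaB and mxiD transformants to exponential phase and spin them down. Concentrate each supernatant about 25-fold relative to its pellet, and run both on an anti-Cya western.

**Validate each construct.** Reprobe for cAMP receptor protein, which should be found only in pellets unless cells have lysed. Also probe for IpaD, which must be in the ipaB supernatant if that transformant is secreting properly.

**Read the supernatant against the pellet.** You have concentrated the medium, so a little of a very abundant protein may show up without any signal. Measure unsaturated bands and work out (S/c)/(S/c + P), where S is supernatant intensity, P is pellet intensity, and c corrects for loading. If the supernatant lane represents 1 mL of culture and the pellet lane 0.04 mL, c is 25. Nobody has validated a pass mark, so include known secreted and nonsecreted fusions. Fusions from cytosolic C. caviae proteins will also check your false-positive rate.

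**Use three verdicts.** Write "signal" if a clear portion leaves ipaB but not mxiD. Write "no signal" if the expressed fusion stays in the cells, or just a trace escapes despite very heavy expression. Write "unresolved" if mxiD releases it too, or if expression or a control fails. State which assay decided each one.

For whatever stays negative, inspect the annotated start and the orthologs, as you may have cloned the wrong stretch. A predictor cannot stand in for these blots. In the chapter, acknowledge that fusions can hide genuine signals and that export by Shigella does not prove that Chlamydia sends the protein into host cells.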